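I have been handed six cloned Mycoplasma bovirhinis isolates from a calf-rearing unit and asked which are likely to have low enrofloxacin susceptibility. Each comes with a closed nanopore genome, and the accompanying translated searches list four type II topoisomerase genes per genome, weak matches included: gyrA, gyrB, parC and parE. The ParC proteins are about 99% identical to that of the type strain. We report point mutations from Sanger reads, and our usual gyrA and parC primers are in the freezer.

My first question is whether two reactions will cover every relevant gene. They fall short when an isolate carries parC′, a divergent homolog whose protein is roughly three-quarters identical to ParC. A Ser80 substitution can sit there alone while type-strain primers return a clean, wild-type parC read.

These genomes are closed, however, and the translated searches included weak matches. A parC′ gene would have appeared as a fifth hit. Nor has it replaced ordinary parC, given the 99% identity. The usual two primer pairs are therefore enough.

I will amplify gyrA and parC with positive and no-template controls, sequence both strands, and read GyrA codons 70–90 and ParC codons 67–87 in Escherichia coli numbering. Substitutions at both GyrA Ser83 and ParC Ser80 will mean predicted low susceptibility. Wild-type ParC will mean predicted higher susceptibility, even with a GyrA change. I will measure minimum inhibitory concentrations (MICs) for any other combination and spot-check the rest. My report will give predicted MIC groups, since clinical breakpoints are not established.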